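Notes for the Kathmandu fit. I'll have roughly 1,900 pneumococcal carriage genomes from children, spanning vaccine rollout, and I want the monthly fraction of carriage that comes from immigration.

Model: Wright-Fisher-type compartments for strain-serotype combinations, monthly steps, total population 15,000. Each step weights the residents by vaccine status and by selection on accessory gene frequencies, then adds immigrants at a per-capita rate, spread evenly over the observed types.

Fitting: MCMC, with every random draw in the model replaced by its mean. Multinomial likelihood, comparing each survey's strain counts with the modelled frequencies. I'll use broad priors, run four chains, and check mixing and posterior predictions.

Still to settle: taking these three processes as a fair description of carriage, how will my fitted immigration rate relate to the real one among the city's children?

The 15,000 looks worrying at first, because the city's carriers could plausibly number a hundred thousand or more. But once every draw is replaced by its mean, and immigration is per capita, population size cancels out of the frequency equations. You would get the same trajectories with 150,000, provided you neither round counts nor seed types with a fixed number of individuals.

Dropping drift deserves a closer look. Over roughly 60 months, a type at 2% would drift by about 0.9 percentage points in a population of 15,000, or 0.3 in one of 150,000, before selection and immigration pull it back. Sampling error in a survey of 300 is about 0.8 points. Meanwhile, 1% monthly immigration would replace roughly 45% of the population's ancestry over that period, moving a type at 10% by several points if unopposed. Immigration of that order comfortably outweighs city-scale drift. If the effective population were nearer 15,000, your intervals would be too narrow, but the mean trajectory would remain a reasonable approximation.

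The even spread matters most, because the fit recognises immigration by its pull towards equal frequencies, including the upkeep of rare and vaccine types. Immigrants resembling the residents would leave almost no trace, and you could then underestimate their share severalfold. That would be a failure of the immigration process you are taking as given, and these surveys alone could hardly test it.

Under your stated assumption, the fitted rate should approximate the real monthly rate, with no correction for population size. Let the starting frequencies be uncertain, so that immigration need not explain types the first survey simply missed. If immigrants are added on top of residents at rate m, the fraction you want is m/(1 + m), which is practically m at a few percent. Report it as conditional on evenly distributed immigrants.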